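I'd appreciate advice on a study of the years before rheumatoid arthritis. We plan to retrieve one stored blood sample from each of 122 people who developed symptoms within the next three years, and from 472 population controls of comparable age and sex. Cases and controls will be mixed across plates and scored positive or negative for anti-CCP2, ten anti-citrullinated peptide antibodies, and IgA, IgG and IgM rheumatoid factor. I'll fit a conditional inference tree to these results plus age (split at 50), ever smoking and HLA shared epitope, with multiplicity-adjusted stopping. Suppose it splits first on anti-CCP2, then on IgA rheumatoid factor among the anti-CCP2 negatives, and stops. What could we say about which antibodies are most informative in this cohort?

With any tree, I would ask whether a different list of inputs could have changed the ranking. Here, each variable is tested separately against case status at each node, and the strongest association is chosen. Age, smoking, shared epitope and the rarely positive antibodies were all available and were not selected, so dropping them would leave the same winners. It would only ease the multiplicity correction, perhaps allowing a further split lower down.

The order also makes biological sense. The individual citrullinated peptide antibodies overlap heavily with anti-CCP2, so much of their information is used up by the first split, whereas rheumatoid factor can pick out some cases that anti-CCP2 misses. The unselected antibodies may still be associated with disease on their own.

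You can say that, in this cohort, anti-CCP2 was the most informative single antibody for distinguishing people within three years of symptoms from controls, and that IgA rheumatoid factor added the most among anti-CCP2 negatives. No other input added significant discrimination within the resulting groups.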